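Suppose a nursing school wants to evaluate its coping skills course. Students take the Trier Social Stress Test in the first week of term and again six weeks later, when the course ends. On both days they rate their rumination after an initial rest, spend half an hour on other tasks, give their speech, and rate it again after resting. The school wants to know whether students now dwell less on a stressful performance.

Even a useless course could look excellent here. On repetition, reliable increases over that early baseline can almost vanish while pulse and distress still rise. A third of habitual ruminators may even finish reliably lower, but scores can slide before the speech begins. So rate rumination immediately before the stressor too, and check both baselines at each visit before saying the response disappeared or reversed. To judge the course, randomize students to course or control and stress them once, afterwards. The evidence comes from one laboratory, so pilot both exposures if you must repeat.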